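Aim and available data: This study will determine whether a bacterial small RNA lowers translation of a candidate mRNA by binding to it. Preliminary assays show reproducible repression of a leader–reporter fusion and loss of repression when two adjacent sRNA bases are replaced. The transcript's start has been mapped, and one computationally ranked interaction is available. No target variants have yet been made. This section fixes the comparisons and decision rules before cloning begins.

Candidate sites will be listed first, because the replaced bases may serve two duplexes, and restoring just one can give a false negative. The surrounding 10–15 nucleotides will be searched against the entire leader and early coding region, with wobble pairing permitted. Manual inspection and a prediction masking the top hit will follow. Weak matches will be retained.

Each duplex will be diagrammed and compensated individually and in combination, conserving initiation signals and local structure. Every reporter, including wild type, will be assayed with empty vector, wild-type sRNA and mutant sRNA. The outcome will be its empty-vector activity divided by its activity with sRNA.

A clean single-site specificity switch will establish pairing. A switch seen only after combined compensation will indicate that both sites contribute, and will be checked by gel shifts with both sRNAs. Responses of each single-site reporter to both sRNAs will indicate probable redundancy. Persistent wild-type repression will not exclude a site. Misfolding, misprediction and indirect regulation will be considered if rescue fails with all plausible sites compensated.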